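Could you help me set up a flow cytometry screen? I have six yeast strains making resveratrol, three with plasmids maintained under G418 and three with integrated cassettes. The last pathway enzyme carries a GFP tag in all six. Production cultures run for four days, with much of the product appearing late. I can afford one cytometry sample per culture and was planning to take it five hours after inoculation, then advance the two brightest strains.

Move that sample to the point where each strain's growth levels off, which you can find with a pilot density curve. Cells that are equally bright at five hours may differ considerably when most of your resveratrol is made. G418 selects for resistance and does not guarantee continued pathway expression, so late dimming belongs in your ranking.

Measure triplicates at the start of the plateau, before density drops. This advice is extrapolated from limited bacterial evidence, so compare brightness with day-four titers, and advance the best producers if the two disagree.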